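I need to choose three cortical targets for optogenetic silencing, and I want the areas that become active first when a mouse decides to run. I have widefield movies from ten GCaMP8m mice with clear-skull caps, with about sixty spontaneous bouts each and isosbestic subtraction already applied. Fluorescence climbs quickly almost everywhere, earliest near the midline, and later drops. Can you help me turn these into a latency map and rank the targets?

Hold off on ranking, because your earliest pixels may mark where blood absorption changes first. Under a clear-skull cap, locomotion can produce a rapid climb and gradual drop even with GFP, which does not sense calcium. A threshold crossing would time that climb as readily as a neural one, and you could spend months silencing the wrong area. Subtracting 405 nm is no guarantee, since it does not sample blood and tissue as blue light does.

I would proceed in this order.

1. Collect a GFP-only cohort with the same expression pattern, caps, microscope and running behavior. Everything else depends on it.

2. Convert all movies to (F − F0)/F0, using quiet pre-bout fluorescence as F0, and apply identical subtraction and filtering.

3. Register them to one atlas and form onset-aligned regional averages from bouts of similar speed.

4. Look for early and late deflections in the corrected GFP averages, and run your latency code on them too. A midline-first pattern there would undermine your present ordering. Any revised correction fitted to GFP must also flatten animals excluded from the fit.

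5. Form the GCaMP-minus-GFP time course for each region. Bootstrap mice first and bouts second, and keep only regions with a clear early excess.

6. Measure latency on those differences, for example as time to half peak, and recompute the ranking in each resample. The subtraction is inexact because the cohorts differ in brightness and background, so treat close finishes as ties.

7. If possible, remap through glass windows. Removing the bone largely removes the fast artifact, which suits a timing question. The slow decline remains, so keep the GFP controls.

8. Verify the leading candidates with electrodes or two-photon recordings of cell bodies before silencing.

Running really does recruit much of cortex, but your current movies alone cannot establish the order.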